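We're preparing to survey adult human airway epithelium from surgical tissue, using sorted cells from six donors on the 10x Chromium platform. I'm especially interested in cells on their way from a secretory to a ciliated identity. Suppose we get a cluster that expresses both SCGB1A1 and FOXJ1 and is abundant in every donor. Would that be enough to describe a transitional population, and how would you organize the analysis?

I would first check whether those barcodes each hold two cells. In adult mouse mammary epithelium, some clusters that seem intermediate between hormone-sensing and alveolar cells carry the signatures of such doublets. They turn up after sorting too, and can be far larger than the loading-based doublet rate allows. That rate counts only cells landing together by chance, so abundance is no proof of identity. How well this carries over to airway isn't established, but your cluster mixes adjacent cell types, so I would apply the same screen.

1. Cluster donors individually before integrating or fitting trajectories. Flag mixed clusters with elevated transcript and gene counts and no distinguishing genes.
2. Score the cell cycle, because proliferating cells can be RNA-rich too. Keep anything with its own markers, such as MKI67, or with counts typical of one cell.
3. Ask whether DoubletFinder calls gather in the flagged cluster. An expected rate of 20%, pN = 0.25 and pK selected per donor make a workable setup.
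4. Average the mean normalized secretory and ciliated profiles, and correlate this artificial pair with the cluster's mean. The working criterion is at least 0.99, which cannot decide the matter alone. Related cells correlate well regardless, so also compare each parent by itself.
5. Remove the cluster, reporting it as putative doublets, only if it combines high counts, no unique markers, concentrated calls and a match to the mixture. Merge the donors and repeat with 10% expected.

You may wonder why the mammary excess arises. The likely explanation is that neighbors remain joined during dissociation. You needn't confirm that to proceed, since the four criteria apply however two cells came together.

Finally, reserve some loading suspension and stain for nuclei and one marker of each parent. Count double-positive attached pairs, which indicate doublets, against double-positive single cells, which support co-expression. Describe a transitional population only if the cluster survives the screen and the microscope backs it up.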